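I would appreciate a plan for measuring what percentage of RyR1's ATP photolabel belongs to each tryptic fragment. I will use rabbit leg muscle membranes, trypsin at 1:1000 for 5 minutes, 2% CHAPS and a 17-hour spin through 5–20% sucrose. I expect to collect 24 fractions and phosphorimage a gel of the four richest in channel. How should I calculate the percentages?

Measure across all 24 fractions and the pellet, and reserve some solubilized digest as your reference. Under your conditions, most of the strongly labeled 70-kDa C-terminal fragment stays high in the gradient while the channel peak keeps its position. Your four fractions would understate its percentage and inflate the others.

Carry a second sample, labeled with excess ATP present, through the same steps. For both, put matched proportions of reference, peak, pooled remainder and pellet on a single gel. Follow bands missing from the peak into the separate fractions and identify them by N-terminal sequencing. The calcium pump travels alongside the released fragment and its labeling is also blocked by ATP, so take care to exclude it.

For percentages, I would first try summation. With the imager in its linear range, divide each band's signal by the proportion of its fraction loaded, subtract the corresponding competitor value, and add the results over the gradient and pellet. Divide each fragment's sum by the total for all RyR1 fragments and multiply by 100. Check that total against the label in an equivalent amount of undigested channel, and report the percentages with that recovery.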